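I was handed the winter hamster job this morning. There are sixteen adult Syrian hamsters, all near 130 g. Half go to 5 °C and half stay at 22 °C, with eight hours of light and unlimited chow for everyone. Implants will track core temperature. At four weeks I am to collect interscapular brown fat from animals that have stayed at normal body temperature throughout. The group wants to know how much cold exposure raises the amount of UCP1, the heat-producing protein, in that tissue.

My first thought is that four weeks with unlimited chow is a poor way to get a hamster to hibernate. Fed freely, they usually hold out for around three months. If I needed torpid animals soon, I would seek approval to follow three weeks of cold with 10 g of food, then 5 g, then 3 g a day, and I would expect torpor about ten days into the reduction.

But the request is for animals that have stayed warm-bodied throughout. Nobody is waiting for torpor, so the delay costs us nothing. Underfeeding would also change brown fat in its own right and muddle the effect of cold. The ordinary design is correct, and I will run it as written.

1. I will randomise the animals to the two rooms, balancing sex and weight, and house them singly with identical bedding.
2. I will keep chow and water freely available and leave their hoards alone. The cold group will eat more, so its hoppers will need watching.
3. I will inspect everyone daily, weigh them weekly and log temperature every 30 minutes. Early torpor is unlikely but possible, so I will decide now to report separately any animal that drops below 30 °C.
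4. On day 28 I will review the traces and collect tissue under our approved procedure, at the same time of day, alternating between groups.
5. I will weigh each whole depot, measure its total protein, and run coded samples on UCP1 immunoblots within the linear range, normalising to total protein loaded.
6. I will multiply relative UCP1 per milligram of protein by the depot's total protein, since the tissue itself may grow.
7. I will compare log values with Welch's t-test and report the fold difference with its confidence interval, counting each hamster once.

The feeding instructions can go to the animal staff unchanged.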